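Heart tissue on a fibronectin-coated dish sends out cells that can be collected with a protease. In serum-free medium, later harvests may collapse, probably because the enzyme also removes the coating that new cells need to grip.

Rice leaves made transparent for microscopy can lose their fluorescent protein signal, possibly through inadequate fixation, so labelled cells look unlabelled. In both cases, a preparative step seems to take away more than intended, and the loss passes for biology.

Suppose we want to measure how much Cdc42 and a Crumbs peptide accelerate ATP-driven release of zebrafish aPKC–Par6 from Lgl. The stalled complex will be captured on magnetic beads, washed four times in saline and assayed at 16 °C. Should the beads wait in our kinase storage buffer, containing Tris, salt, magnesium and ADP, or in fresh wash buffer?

Here too, the material is processed before its behaviour is judged, and whatever is least secure may not survive. Washing corresponds to the protease or clearing bath, and the vulnerable component is ADP, probably left in the kinase by its first phosphorylation. The consequence has to be learned separately. In the established aPKC assay, washed complexes act as though mostly empty, and ATP alone frees about 80% within minutes, bypassing the ADP departure that the regulators appear to hasten. Zebrafish regulators might likewise look feeble.

Choose the storage buffer, since ADP, like the coating, can be put back. Adjust it to 10 µM ADP and 10 mM MgCl2, try 10–15 minutes of loading, and follow release at 16 °C with 100 µM ATP. Test both buffers once. If the suspicion is right, loading should suppress release by ATP alone, and the regulators should restore it.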